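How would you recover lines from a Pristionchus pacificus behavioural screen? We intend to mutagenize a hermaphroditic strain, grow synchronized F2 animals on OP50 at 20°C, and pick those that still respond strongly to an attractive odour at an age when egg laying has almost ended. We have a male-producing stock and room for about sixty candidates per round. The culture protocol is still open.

Best answer. Design the protocol around the fact that your candidates will be identified after most of their reproduction is finished. A hit in any genetic screen is useful only if it is passed on, so late testing puts much of the burden on the last few offspring. Their number can depend on treatment received days earlier, sometimes in unexpected directions.

Your hermaphrodites will probably be short of self-sperm. Left alone, many of the sixty could found nothing, and a perfectly good assay would seem to have produced no heritable hits. Young males are the first remedy, but may not be the whole of it.

In C. elegans, a short exposure to FUdR, the drug used to stop eggs hatching, can actually increase the progeny of hermaphrodites mated on Day 4 of adulthood. The schedule there is 25 µM from 48 to 72 hours after egg preparation at 23°C, then drug-free plates. The evidence is slim and no mechanism is established, so a benefit in Pristionchus, or at any later age, is only a possibility.

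To find out, match the developmental stage, because those hours won't transfer to your species and temperature. Give wild type 25 µM for about a day, from the late fourth juvenile stage into young adulthood, then wash onto seeded plates without drug. At your selection age, split both these and untreated controls into mated and unmated groups. Count viable offspring per hermaphrodite and how many breed at all. If the pulse plus young males does best, use both in every round.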